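Three simulations of one protein can all favour the same force field, the set of equations describing forces between atoms. Another protein may favour its rival. Repeated runs leave out variation between proteins, which can exceed the difference being tested.

Likewise, a lineage dated from DNA and one distant fossil can have a tight interval that a new sequence alignment moves it far outside. Every resampled dataset had inherited the original alignment. In both fields, repeats say nothing about what they all share.

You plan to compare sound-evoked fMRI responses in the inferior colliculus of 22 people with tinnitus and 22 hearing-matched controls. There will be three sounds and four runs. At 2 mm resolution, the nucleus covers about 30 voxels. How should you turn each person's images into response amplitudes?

Any single extraction rule will be shared by every observation, so its influence will be missing from the confidence interval.

| Case | What varies | What stays fixed |
|---|---|---|
| Simulation | Runs | Protein |
| Dating | Resampled sites | Alignment |
| Imaging | Participants | Outlining and voxel rules |

You could therefore credit tinnitus with a difference that depends on your rule. Indeed, an increase seen with hand outlines and the top 10% of voxels can vanish with a template and one fixed voxel set. On limited evidence, the outline matters most and can shift patients more than controls. The cause, and which outline is better, are unknown.

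Declare a primary analysis, then prepare both a template mask and masks drawn blind to group. In each, choose the top 10% by each sound's t-statistic and, separately, by one F-test of all sounds against baseline. Report all four group differences with intervals, comparing them one change at a time. State a difference firmly only if both outlines give the same direction and a similar size.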